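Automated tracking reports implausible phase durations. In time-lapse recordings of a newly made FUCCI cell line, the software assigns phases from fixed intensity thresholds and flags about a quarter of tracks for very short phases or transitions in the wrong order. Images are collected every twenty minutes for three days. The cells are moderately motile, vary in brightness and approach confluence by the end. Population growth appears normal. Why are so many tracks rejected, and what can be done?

The fixed thresholds are the most likely cause, with tracking errors adding to the problem as the field fills. Normal population growth makes a real cell cycle defect unlikely.

To separate the causes, inspect about thirty flagged tracks with their outlines and intensity traces, and plot rejection rate against brightness and time. Failures in dim cells implicate thresholds, while late failures with abrupt jumps implicate tracking.

1. One threshold cannot suit cells of different brightness. Dim cells hover around the cutoff and appear to switch phase repeatedly. Subtract background, correct uneven illumination and scale each channel to its range within each track, excluding cells with no real signal. Apply a three frame median filter, then call transitions from the rise and fall of each reporter, requiring a new state to persist for three frames.

2. Identities are swapped or nuclei merged. Twenty minutes is adequate for phase timing but marginal for linking crowded, moving cells. Segment on both channels combined using StarDist or Cellpose, use a tracker that allows divisions, such as the LAP tracker in TrackMate, and try analysing only the first 48 hours.

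3. The rules may reject normal behaviour. With classic FUCCI, daughters are briefly dark after mitosis, and red and green overlap in early S. Allow both states, permit gaps of two or three frames, and exempt mitosis from the persistence rule. Treat phases cut off by the start or end of a track as incomplete rather than short. In axolotl FUCCI, the Cdt1 reporter can also return before division, giving a second overlap at G2/M. This may not hold in other lines, so follow a few clean tracks through a full cycle and allow it only if you see it.

The existing recordings can probably be rescued. Validate the new settings against about fifty manually scored tracks, including rejected ones, since simply discarding failures biases results against dim and motile cells.

If rejection stays high, record again at half the seeding density and ten minute intervals, checking for phototoxicity. A far-red nuclear marker such as H2B-iRFP keeps cells trackable through the dark interval, and sorting for a narrower expression range makes phase calling easier.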